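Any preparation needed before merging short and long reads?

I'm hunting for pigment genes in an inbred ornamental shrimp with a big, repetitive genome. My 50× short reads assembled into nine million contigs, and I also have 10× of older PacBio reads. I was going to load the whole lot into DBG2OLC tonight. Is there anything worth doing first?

Yes, filter those contigs. DBG2OLC uses them to decide which long reads overlap, and collapsed repeats, errors and scraps confuse it. Plot depth against length, find the single-copy band formed by the long contigs, and drop anything under about 300 bp or outside roughly half to 1.5 times that depth. Test a lower minimum if heterozygosity remains.

You may bin most contigs and some 40% of their bases, yet get a longer, less fragmented assembly, because your long reads still contain that sequence. Evidence is thin, so run the unfiltered set alongside with identical settings.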